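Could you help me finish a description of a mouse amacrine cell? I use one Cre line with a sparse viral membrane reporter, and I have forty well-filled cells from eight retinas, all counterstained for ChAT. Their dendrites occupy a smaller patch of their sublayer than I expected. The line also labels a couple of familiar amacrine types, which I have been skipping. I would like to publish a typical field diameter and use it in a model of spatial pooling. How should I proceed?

First establish that the small field exists outside this line. A driver may alter the neurons it marks, so forty cells could repeat one growth defect. Good filling only shows that you probably traced what grew.

1. Measure field diameters, recording retinal position and depth relative to the ChAT bands.
2. Trace the familiar types you skipped, including usable cells in crowded regions. Compare them with the same types in other lines at matched ages and positions. If several are smaller only in yours, suspect the line.
3. Most importantly, find your target using an independent driver with the same virus and protocol, or in an electron microscopy volume from another genotype. Match it by soma and stratification, leaving diameter out of the identification.
4. If the small field recurs, use it. If the same cell is wider, use that diameter. Without confirmation, report a possible underestimate from one line and model both small and plausible full-sized fields.

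The precedent is a qualitative observation in flies with an untested cause, so there is no correction factor. Your cells may well be normal.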